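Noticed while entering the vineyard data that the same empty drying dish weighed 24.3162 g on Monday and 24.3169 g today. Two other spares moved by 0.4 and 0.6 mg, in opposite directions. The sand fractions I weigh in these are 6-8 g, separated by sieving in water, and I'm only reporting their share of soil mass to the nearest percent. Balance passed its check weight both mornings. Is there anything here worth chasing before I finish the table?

No, go ahead and finish the table. The largest change, 0.7 mg, is about 0.01% of a 6 g sand fraction, far below what matters when reporting to the nearest percent. Small shifts in both directions are ordinary for dishes weighed on different days, as temperature, surface moisture and static vary, and the check weight shows the balance is fine. Use the tares you recorded with each sample, with no correction or reweighing.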